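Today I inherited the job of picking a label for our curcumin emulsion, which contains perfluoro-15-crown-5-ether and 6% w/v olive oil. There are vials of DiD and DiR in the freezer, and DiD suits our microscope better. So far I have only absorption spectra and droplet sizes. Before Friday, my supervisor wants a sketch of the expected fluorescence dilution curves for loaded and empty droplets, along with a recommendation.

My first impulse is to draw overlapping curves, since curcumin absorbs over 200 nm below DiD's excitation. But that gap only rules out light absorption and resonance energy transfer. It says nothing about what happens between molecules packed into the same oil layer. Curcumin dims DiD in this kind of carrier while essentially sparing DiR, despite their close similarity. I will therefore sketch loaded DiD below its control and the two DiR curves together.

The support for this is slim, so I won't put a number on the gap until I measure it. For each dye I need loaded and empty batches with the same 6% oil, cosolvent and processing. I will resuspend them and read triplicate twofold dilutions from neat to 1:16 without touching the gain, using 644/665 nm for DiD and 750/780 nm for DiR. Then I will divide each blank-subtracted loaded reading by its blank-subtracted empty partner.

I recommend DiR, provided that ratio is 1 within batch scatter. If the microscope forces us to use DiD, each emulsion gets its own standard curve.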